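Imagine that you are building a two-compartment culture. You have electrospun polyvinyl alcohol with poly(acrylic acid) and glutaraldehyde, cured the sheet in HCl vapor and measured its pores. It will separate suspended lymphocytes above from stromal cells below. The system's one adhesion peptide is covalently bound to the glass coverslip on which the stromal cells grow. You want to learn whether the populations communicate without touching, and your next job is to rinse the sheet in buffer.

The peptide is on the glass, and that settles how we treat the sheet. Rinsing the fibers cannot remove something located on a separate component.

When would we worry? Suppose you had mixed the peptide into the spinning solution so that cells would grip the fibers. The acid cure would leave it free to leach, and an ordinary first wash would erase its benefit. You would then begin with 12 hours in 1 M NaOH and wash afterward.

Here the sheet serves only as a porous partition, so go ahead with the buffer. Follow with medium until the pH no longer departs from its starting value. Disinfect the sheet, equilibrate it at 37 °C, and test an extract on your cells, because you used an aldehyde crosslinker.

Then make the usual checks for any partition. Confirm that a soluble tracer of relevant size crosses and that the lymphocytes do not. Finally, assemble the chambers and compare the paired culture with each population grown alone beside an identically prepared sheet.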